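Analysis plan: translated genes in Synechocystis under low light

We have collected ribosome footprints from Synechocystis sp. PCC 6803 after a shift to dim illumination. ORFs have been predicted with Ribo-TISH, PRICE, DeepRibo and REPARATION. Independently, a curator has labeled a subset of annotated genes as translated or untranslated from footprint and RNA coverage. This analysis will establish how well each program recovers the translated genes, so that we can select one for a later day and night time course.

The definition of a match can change apparent sensitivity roughly tenfold, so we fix it in advance. Ribo-TISH and PRICE, both developed on eukaryotes, often call short pieces of bacterial genes. Accepting any overlap would credit each piece as a whole gene. Matching stop codons would also credit them, since an in-frame piece ends where its gene ends.

1. We will export labels and predictions as stranded BED files, using coding-region coordinates.

2. A gene will count as recovered when a single prediction on its strand covers at least 70% of it, and it covers at least 70% of that prediction:

   `bedtools intersect -u -s -f 0.7 -r -a positives.bed -b caller.bed | wc -l`

   The fraction excludes fragments, `-r` excludes overlong calls, `-s` enforces strand, and `-u` counts each gene once. Sensitivity is this count divided by the number of translated genes.

3. We will repeat the calculation with `-f 0.01`, which asks whether anything was called at the locus, and `-f 0.9`, which demands nearly correct length. All three values will be reported. The 70% value is primary because it tolerates moderate disagreement about starts.

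4. Similar values will suggest that lengths are about right. After a steep decline, we will browse genes passing only at 1%, looking for nested fragments or overlapping neighbors.

5. Where frame matters, the matching prediction must additionally share the gene's stop.

6. We will apply the same rule to untranslated genes and report the unmatched fraction as specificity, since a program can appear sensitive by calling nearly everything. Predictions outside labeled genes have unknown status and will remain unscored.

The 70% cutoff is a convention, and evidence on how callers behave across settings is limited, so step 3 measures the effect in our libraries. Claims about exact starts or real internal ORFs will require further evidence, such as initiation-site profiling.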